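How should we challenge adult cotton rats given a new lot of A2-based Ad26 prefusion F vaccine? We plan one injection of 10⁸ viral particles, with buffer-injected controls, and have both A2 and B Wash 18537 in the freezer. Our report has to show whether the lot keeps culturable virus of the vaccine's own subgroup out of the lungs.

Best answer: A potent vaccine facing its own strain tends to give all-or-none protection, leaving almost no animals that are both seropositive and infected. That defeats an experiment when those animals are its subject, as in testing for enhanced disease. There, extra A2 doesn't help, and it takes a B strain together with borderline vaccine doses to obtain them.

Your report, however, asks whether the lungs are protected. A group with no culturable virus is a complete answer to that, and the matched strain is the one that addresses your claim.

Use the ordinary challenge. Give 10⁵ pfu of A2 intranasally seven weeks after vaccination, collect the lungs five days later, and compare plaque titres with those of the buffer group. A good lot should protect essentially every vaccinated animal.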